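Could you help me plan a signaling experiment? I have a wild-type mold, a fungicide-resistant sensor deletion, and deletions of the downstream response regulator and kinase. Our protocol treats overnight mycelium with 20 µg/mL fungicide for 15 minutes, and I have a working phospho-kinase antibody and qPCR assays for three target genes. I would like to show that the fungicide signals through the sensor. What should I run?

Begin by finding out how large a dose 20 µg/mL really is. A great excess can bypass the sensor, so even your resistant mutant could respond and lead you to underrate the sensor's role.

1. Estimate the concentration that inhibits wild-type growth by 90% (IC90), and divide your dose by it. Plate values only approximate those in liquid.
2. Expose wild type and the sensor deletion to vehicle and roughly 1, 10 and 100 times the IC90.
3. Base your conclusion on the lowest doses that clearly activate wild type, and state how far up dependence holds. There is no universal cutoff.
4. Run both assays, comparing each strain with its own vehicle and with untreated wild type, since deletions can shift baselines.
5. If the mutant responds at the top dose, test your downstream deletions there. Losing induction without the regulator suggests that the extra input enters at or above it.
6. Where the mutant is flat, use osmotic shock to confirm that its pathway works.

Score growth separately, and titrate again if you change medium, culture age or timing.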